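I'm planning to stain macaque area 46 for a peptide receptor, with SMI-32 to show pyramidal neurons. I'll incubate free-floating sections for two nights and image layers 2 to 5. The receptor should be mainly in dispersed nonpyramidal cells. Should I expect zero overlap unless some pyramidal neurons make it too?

That prediction needs your marker to have no exceptions. A reputation for specificity reflects only the cells someone has examined, and other types may carry the same label. In wounded zebrafish tails, a standard macrophage reporter also marks some neutrophils, which then inflate the macrophage count.

In your area, SMI-32 labels dendrites of some large multipolar neurons, probably interneurons. If they carry your receptor, you could see convincing overlap without any pyramidal expression. Their frequency is unknown.

Don't call such cells even putatively pyramidal yet. Collect stacks and follow the dendrites home. Several similar radiating dendrites indicate a multipolar cell, whereas a pyramidal soma with a dominant trunk toward the pia supports your interpretation. Then repeat the identical receptor stain with neurogranin, an independent principal-cell marker, and require overlap there as well.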